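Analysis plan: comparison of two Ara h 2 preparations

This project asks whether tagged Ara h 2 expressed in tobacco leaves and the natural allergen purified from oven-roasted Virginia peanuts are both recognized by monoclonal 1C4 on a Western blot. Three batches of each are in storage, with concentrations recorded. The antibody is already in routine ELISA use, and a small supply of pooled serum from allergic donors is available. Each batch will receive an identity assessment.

A quick blot without reductant could wrongly classify the peanut batches as lacking Ara h 2. Under those conditions 1C4 can detect the leaf product yet leave authentic natural protein invisible. We will therefore not treat recombinant signal, ELISA performance or disulfide content as grounds for omitting DTT.

**Primary analysis.** Identity will be judged from reduced aliquots, prepared in SDS buffer at a final 75 mM DTT (95 °C, 10 minutes) and loaded at 2 µg. Natural batches will pass if 1C4 reveals two bands at approximately 16–18 kDa. Tagged batches are expected to migrate a little more slowly.

**Supporting analysis.** Because prior evidence is limited, matching aliquots without DTT will be run several lanes away. A Coomassie gel and a second blot, probed with serum at 1:10 followed by anti-IgE, will cover both treatments.

**Interpretation.** A blank non-reduced lane will not overturn a pass. Where stain and IgE are positive but 1C4 is negative, we will suspect epitope recognition first. We will neither compare quantities by 1C4 intensity nor attribute any discrepancy to roasting.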